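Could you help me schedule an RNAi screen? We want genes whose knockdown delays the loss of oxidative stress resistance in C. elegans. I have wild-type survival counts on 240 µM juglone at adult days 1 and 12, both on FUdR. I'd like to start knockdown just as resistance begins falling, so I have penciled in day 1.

Your two ages cannot show when the fall begins. On juglone, day 3 can be strongest and day 1 weaker than day 12. Labs disagree here, so first run days 1, 3, 5, 8 and 12 on your control RNAi bacteria, then time knockdown from the peak. Check that ordering against paraquat and heat. Don't assume early weakness reflects extra juglone uptake, which is untested. Defenses may still be building: survival can improve until around day 6 at 42°C, and until day 10 in severe peroxide even with feeding impaired.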